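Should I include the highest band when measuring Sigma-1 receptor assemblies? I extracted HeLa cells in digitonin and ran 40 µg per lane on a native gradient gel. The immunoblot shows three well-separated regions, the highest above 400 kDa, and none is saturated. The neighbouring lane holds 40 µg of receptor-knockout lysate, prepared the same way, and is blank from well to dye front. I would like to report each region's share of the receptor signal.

Include all three regions. Subtract local background, then divide each intensity by the sum of the three in that lane.

A top band needs excluding when it persists in knockout cells, as can happen with heavily loaded RIPA lysate. Your matched knockout lane on the same native gel is blank, so all three signals depend on the receptor. Large assemblies can survive a mild detergent such as digitonin. Go ahead with your densitometry, and describe the values as shares of extracted receptor signal, since proportions in living cells may differ.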